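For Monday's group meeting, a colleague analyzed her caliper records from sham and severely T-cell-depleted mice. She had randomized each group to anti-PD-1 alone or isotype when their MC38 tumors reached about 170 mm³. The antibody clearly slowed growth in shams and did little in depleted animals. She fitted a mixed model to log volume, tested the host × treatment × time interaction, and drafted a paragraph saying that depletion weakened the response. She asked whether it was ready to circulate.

**Review:** Her approach is sound. The concern with anti-PD-1 alone arises when the setting makes the hosts look alike. Very small MC38 tumors may respond in both, because the remaining T cells suffice, while advanced tumors may respond in neither. If no starting size distinguishes the hosts, giving chemoradiotherapy beforehand can expose a difference.

She started at about 170 mm³, where her shams responded and her depleted mice largely did not. Her setting is already informative. Radiation and cisplatin would burden more animals and change the question to one about combination treatment.

She should keep the analysis, since the three-way interaction directly compares the drug's effect on growth between hosts. After the ordinary checks of residuals and of mice removed at humane endpoints, she can circulate the paragraph with the interaction estimate, its confidence interval and all four curves.

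The starting volume belongs in her conclusion. Not every laboratory sees MC38 of this size respond, so anyone adopting her schedule should first check it in both hosts with their own cells.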